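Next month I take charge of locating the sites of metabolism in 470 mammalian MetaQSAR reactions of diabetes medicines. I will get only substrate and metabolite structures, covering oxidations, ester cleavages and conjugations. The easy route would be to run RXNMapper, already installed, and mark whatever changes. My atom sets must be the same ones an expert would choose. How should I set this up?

Convenience would cost me here. On MetaQSAR, RXNMapper's changed atoms match the experts exactly in about half of reactions. LocalMapper and maximum common substructure (MCS) alignment, which finds the shared skeleton, reach two thirds. The larger gain comes from following MCS with chemical rules, since AutoSOM, which does that, exceeds 90% there.

So I need the rules. After standardising charges and tautomers, I ask whether non-hydrogen atoms were simply added or removed. Additions label atoms gaining a neighbour, with glutathione conjugation detected first and assigned to the atom receiving sulfur. Removals label the departing carbon at the cut, or the retained neighbour of a departing heteroatom. Ester hydrolysis labels the carbonyl carbon. The rest are complex, and I label hydrogen or charge changes if skeletons match, or changed environments under a looser MCS otherwise. Symmetry-equivalent atoms go in last.

I will remove records combining several reactions myself, because AutoSOM cannot flag them. Then I will run it and spend my review time on complex reactions, where about a fifth miss.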